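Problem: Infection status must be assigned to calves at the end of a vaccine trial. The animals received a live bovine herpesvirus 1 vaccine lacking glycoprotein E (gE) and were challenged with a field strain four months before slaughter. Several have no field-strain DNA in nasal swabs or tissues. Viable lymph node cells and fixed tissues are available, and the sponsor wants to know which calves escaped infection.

Test lymph node T cells against gE peptides that the vaccine cannot encode, and stain tissue for gE. Controlled infection can leave memory or protein even when PCR is negative. Subtract medium-only responses, score slides blind, and test cells even if staining is negative.

Report calves with only reproducible gE traces as probably having controlled or cleared infection, separately from overtly infected and wholly negative calves. Negative results do not prove sterilising immunity.

This approach rests on limited SIV evidence, so check both assays in vaccinated, unchallenged calves and known infected calves.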